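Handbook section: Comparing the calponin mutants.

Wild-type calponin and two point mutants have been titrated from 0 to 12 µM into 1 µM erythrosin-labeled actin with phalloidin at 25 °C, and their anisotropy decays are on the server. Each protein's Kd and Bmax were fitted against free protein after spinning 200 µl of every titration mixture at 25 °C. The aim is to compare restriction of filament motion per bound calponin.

1. Confirm where the binding constants came from, because they can mispredict occupancy when carried to another actin concentration. Here every protein was pelleted from the spectroscopy mixtures themselves, so no further spins are needed.
2. Calculate occupancy from the existing fits as usual. Allow for depletion, since binding lowers the free calponin concentration.
3. Plot angular amplitude against occupancy and compare the initial slopes. These give the effect per bound molecule on sparsely decorated filaments, and the comparison is fair because both axes describe the same samples.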